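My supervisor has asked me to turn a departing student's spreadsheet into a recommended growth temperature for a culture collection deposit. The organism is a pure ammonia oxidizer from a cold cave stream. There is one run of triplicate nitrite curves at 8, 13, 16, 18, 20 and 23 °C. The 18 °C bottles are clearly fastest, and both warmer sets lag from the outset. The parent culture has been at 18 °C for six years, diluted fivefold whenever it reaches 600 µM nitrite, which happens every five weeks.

Is one run enough? It would worry me if the winner were warmer than the stock's usual incubator. A cold-adapted oxidizer can sprint after a move into warmth and then lose speed from transfer to transfer. In that case I would want at least three passages at a steady rate before recommending anything.

But the winner here is 18 °C, where this culture has kept the same five-week rhythm for six years. Those bottles experienced no temperature shift, and dozens of transfers show that growth there lasts. The warmer sets have no early lead that could be fooling me.

So I'll do the usual analysis. I'll select the exponential stretch of every curve, regress ln(nitrite) on time, and tabulate the mean slope and standard deviation for each temperature, with final nitrite alongside. Then I'll put 18 °C on the deposit form, together with the dilution and transfer interval. I haven't been asked for an upper growth limit, so the spreadsheet has all I need and I can finish today.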